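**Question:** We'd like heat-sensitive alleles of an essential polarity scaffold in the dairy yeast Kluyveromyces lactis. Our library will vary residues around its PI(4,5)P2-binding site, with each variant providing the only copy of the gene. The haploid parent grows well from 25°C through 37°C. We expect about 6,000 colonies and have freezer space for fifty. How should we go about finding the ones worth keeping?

**Best answer:** Many would first worry about this species tolerating warm plates, but your parent's growth range covers that.

The harder issue is that you'll sort mutants, once and for all, using a condition that acts on both the protein and its surroundings. As such a condition intensifies, the surroundings can shift in the protein's favour. Failure may then occupy a narrow window, with growth on either side.

Your variants will differ in their hold on a lipid that, in baker's yeast, becomes more abundant with heat. That may be why some baker's yeast mutants with changes near the lipid pocket of Boi1 grow at 26°C, fail at 35°C and grow again at 37°C. The evidence is narrow and doesn't establish the same for K. lactis. Still, a simple cool-versus-hot screen would discard any such variants unnoticed.

Design the first pass so that it doesn't assume growth falls steadily with temperature. Replicate each master to 26, 35 and 37°C and score at about two days. Treat 35°C as a starting guess for your gene, and retain both warm plates. Pick everything that grows at 26°C and fails at either higher temperature, including colonies that look fine at 37°C. Spot those alongside the parent at a measured 26, 30, 35 and 37°C, and repeat any reversal to establish whether it is real. Freeze your best fifty, each labelled with the temperature that restricts it most.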